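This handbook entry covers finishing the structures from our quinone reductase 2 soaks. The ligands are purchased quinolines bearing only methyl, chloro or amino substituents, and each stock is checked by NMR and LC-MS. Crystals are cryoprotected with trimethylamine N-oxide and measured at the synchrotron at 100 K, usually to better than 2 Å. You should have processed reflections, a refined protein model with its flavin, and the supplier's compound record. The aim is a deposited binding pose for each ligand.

The only N-oxide in these experiments is the cryoprotectant. When a ligand is itself a quinoline N-oxide, its oxygen can migrate from the ring nitrogen to carbon, apparently in the beam, and its position must be established from omit density. Our quinolines have no oxygen on the ring nitrogen, and trimethylamine N-oxide is a separate molecule with no aromatic ring. That rearrangement therefore does not apply, and you should use the supplier's connectivity as usual.

1. Generate restraints from the compound record, choosing a protonation state suited to the buffer. Check the substituent positions against the record, because a drawing error will survive refinement.

2. Remove waters from the binding site and calculate a difference map before adding the ligand. This shows whether the soak worked without bias from a fitted molecule. Leave the ligand out if there is no convincing density.

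3. Place the quinoline using its fused outline and substituents, and try the reversed orientation. A flat ring stacked on the flavin can appear to fit either way. Chlorine, where present, makes a useful marker because it scatters strongly.

4. Refine with the bonds fixed as supplied. If the ligand is uniformly weak, refine its occupancy as a group, since soaking does not always fill every site.

5. Add waters and any ordered cryoprotectant afterward. Doing this last keeps solvent from being built into density that belongs to the ligand.

6. Inspect local difference peaks, contacts and B-factors relative to nearby residues. These reveal a poor pose better than R-free, which is dominated by the protein.

7. Deposit the model under the purchased compound's chemical definition and record the soak and cryoprotection conditions, so that others can repeat the experiment. No comparison of oxygen-position isomers is needed.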